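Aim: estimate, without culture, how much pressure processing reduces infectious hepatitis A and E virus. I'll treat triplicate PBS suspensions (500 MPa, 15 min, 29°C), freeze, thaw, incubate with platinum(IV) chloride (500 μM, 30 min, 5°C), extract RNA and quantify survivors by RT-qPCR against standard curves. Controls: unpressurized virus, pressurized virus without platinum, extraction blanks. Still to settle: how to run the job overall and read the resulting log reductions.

The obvious reading is that platinum blocks amplification from damaged particles, so the log drop between unpressurized and pressurized samples, both platinum-treated, equals the loss of infectivity.

That requires every inactivated particle to admit platinum. Pressure can instead disable attachment or uncoating through small capsid changes that leave the RNA enclosed, and it does not break the RNA itself. Such particles count as survivors. For illustration, if pressure inactivates 99.99% of the virus but 10% of capsids stay sealed, a true 4-log reduction reads as 1 log. Only pressurized samples acquire this error, so the controls cannot cancel it.

For the run, split both pressurized and unpressurized suspensions into aliquots with and without platinum, all with the same freeze-thaw history. Include free RNA and heat-disrupted virus, with and without platinum, to establish how much signal the reagent can remove, and spike extracts to check for inhibition. These controls validate the chemistry, but cannot show whether a sealed particle is infectious. That needs a parallel infectivity assay on pressurized, culture-adapted strains, separately for each virus and outsourced if necessary.

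The obvious reading therefore does not hold. Report the results as reductions in platinum-protected genomes, which probably understate inactivation, possibly by several logs. A large drop supports substantial inactivation, but a small one does not mean the virus survived.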